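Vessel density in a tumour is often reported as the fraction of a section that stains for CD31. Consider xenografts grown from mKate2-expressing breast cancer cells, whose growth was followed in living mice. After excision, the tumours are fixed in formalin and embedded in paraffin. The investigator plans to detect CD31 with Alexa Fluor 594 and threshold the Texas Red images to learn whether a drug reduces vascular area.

Such an image records all the light passed by the filters, whatever its source. Native mKate2 fluorescence can outlast fixation, embedding and dewaxing, and its excitation and emission peaks (588 and 633 nm) lie close to those of Alexa Fluor 594 (590 and 617 nm). Tumour cells may therefore be scored as vessels. Because they fill much of the section, the overestimate could be severalfold.

Before ordering the secondary, dewax and rehydrate one section, mount it with DAPI alone, and photograph every intended channel. Compare it with a reporter-negative tumour, matching treatment, processing, exposure and display. Extra signal in the cancer cells indicates surviving mKate2.

Detect CD31 with Alexa Fluor 647, excited near 640 nm. Set the threshold from the controls, confirm that the reporter-only section gives almost no area in that channel, and check antibody specificity on the negative tumour.

Evidence for survival is qualitative and comes from mouse airway. Long fixation or heat retrieval may weaken the signal, but regard the Texas Red channel as occupied until your own controls clear it.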